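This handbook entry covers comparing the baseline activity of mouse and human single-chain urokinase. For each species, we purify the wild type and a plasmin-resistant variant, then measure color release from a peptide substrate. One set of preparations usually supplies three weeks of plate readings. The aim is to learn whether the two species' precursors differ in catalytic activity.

An apparent species difference can arise when one stock accumulates more active enzyme at 4 °C. Even human K158E seems to be cut after residue 158 by urokinase itself. The evidence is limited and does not establish the same for mouse variants, so protect and monitor every stock.

1. Add benzamidine to 10 mM directly after dialysis into phosphate-buffered saline, pH 7.4, because cold alone does not stop cleavage.
2. On each measurement day, concentrate an aliquot while it is inhibited, then exchange it into plain buffer by size exclusion. Leftover benzamidine lowers rates.
3. Read immediately beside a blank and a two-chain standard from the same species. Throw away the excess, which is now unprotected.
4. Run reduced and unreduced samples on gels, since activated enzyme elutes with the precursor. Human protein shows activation as reduced bands near 36 and 24 kDa.
5. From day zero, log blank-corrected specific activity as a fraction of the standard's, because protection over weeks is unverified. Purify again if the fraction rises beyond replicate scatter, even with clean gels.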